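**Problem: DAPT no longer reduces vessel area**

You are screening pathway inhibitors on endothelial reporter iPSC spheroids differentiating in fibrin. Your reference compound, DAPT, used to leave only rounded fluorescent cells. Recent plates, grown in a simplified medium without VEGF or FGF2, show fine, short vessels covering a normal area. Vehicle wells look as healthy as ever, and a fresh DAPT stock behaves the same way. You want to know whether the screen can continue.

**Likely cause:** The medium has changed the drug response. Added VEGF and FGF2 promote outward sprouting, while networks without them start inside the spheroids. Untreated cultures end up looking alike, but DAPT can abolish supplemented networks while preserving basal vessel area. Simply switching back also leaves a gap, since BMP inhibition shows more strongly in basal medium.

**Remedy:** Run every compound in both media.

1. Make serum-free basal medium from Advanced DMEM/F12, GlutaMAX and 60 µg/mL ascorbic acid, with 5 µg/mL aprotinin to protect the fibrin.
2. Embed roughly 10–30 small spheroids per 25 µL gel. Give 6 µM CHIR99021 on days 0–2, then withdraw it so that endothelium can differentiate.
3. On days 2–12, apply each compound in basal medium and, separately, with 50 ng/mL VEGF plus 20 ng/mL FGF2. Feed every three days.
4. Keep both media on one plate, each with vehicle wells. Pilot 20 µM DAPT as the medium-dependent control and continued CHIR99021 as an inhibitor in both.
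5. Photograph sprouts around day 6 and networks on days 12–14.
6. Record area, branch count and mean branch length, and estimate diameter as area/(count × mean length). Score sheets, rounded cells and missing endothelium separately, because fluorescence alone does not establish vessels.
7. Compare each treatment with its own medium's vehicle, setting thresholds from that medium's control variability. Keep hits from either. Confirm medium dependence with a compound-by-medium interaction test across independent differentiations.

**Before resuming:** Support for this approach comes from few compounds at single doses in one line, and a 96-well format is unvalidated. Check that your line makes networks in both media and sprouts more with supplements. If basal networks fail, use the lowest supplementation that sustains them.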